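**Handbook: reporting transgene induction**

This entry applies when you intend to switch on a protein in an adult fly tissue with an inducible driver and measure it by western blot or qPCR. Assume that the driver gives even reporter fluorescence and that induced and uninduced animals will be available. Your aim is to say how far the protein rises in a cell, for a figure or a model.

1. **Immunostain the induced protein itself.** Use an antibody or tag on several induced and uninduced animals matched to the bulk samples. Extracts average over cells, and a reporter cannot vouch for another protein. In adult female fat body, one driver gives uniform GFP but strong nuclear accumulation of activated AOP in only about a quarter of cells. Other proteins, tissues and doses may differ, so each needs its own look.

2. **Measure cells without regard to brightness.** Locating nuclei with DAPI keeps weakly stained cells in the count.

3. **Determine the responding fraction, f.** Overlay the induced and uninduced distributions and vary the threshold, so you know how much f depends on your choice. If all cells move together, accept the bulk protein ratio as a per-cell estimate and stop here.

4. **Quantify whole-cell signal in responders.** Express it relative to uninduced cells. A bright nucleus alone does not tell you total protein.

5. **Attempt the conversion.** With bulk protein ratio B, the responders' ratio is R = [B − (1 − f)r]/f, where r is the remaining cells' level relative to baseline. Take B from the blot, since RNA need not track protein. For example, if B were 4, f were 0.3 and the rest were unchanged, R would be 11. The formula requires similar cell sizes and baseline levels.

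6. **Test R against step 4.** Discard it if they conflict. Induction too faint to detect in the remaining cells produces an overestimate, whereas unresponsive tissue carried along in dissection produces an underestimate.

7. **Match the claim to the images.** Build a model with separate populations only after confirming uneven induction, to avoid needless work. When staining is uneven or unavailable, label the bulk ratio a tissue average and attach the fraction and distribution wherever you have them.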